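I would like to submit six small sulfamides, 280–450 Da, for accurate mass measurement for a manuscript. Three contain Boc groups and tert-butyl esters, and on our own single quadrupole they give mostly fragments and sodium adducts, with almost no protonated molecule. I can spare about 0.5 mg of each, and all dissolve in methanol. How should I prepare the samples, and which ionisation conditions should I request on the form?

Request positive electrospray with gentle source conditions, and state that the sodium adduct is acceptable. Journals routinely accept [M+Na]+ for accurate mass, so you don't need the protonated molecule. Your fragments are most likely formed in the source, as Boc groups and tert-butyl esters readily lose isobutene (56 Da), with Boc also losing carbon dioxide (100 Da in total).

1. Check whether the facility prefers solids or solutions. For solids, 0.1 to 0.2 mg in a labelled glass vial is ample, leaving you a reserve.
2. For solutions, dissolve about 0.1 mg in 1 mL of LC-MS grade methanol, then dilute to their preferred concentration, usually 1 to 10 µg/mL. Stronger samples can saturate the detector and worsen mass accuracy.
3. Prepare them fresh, keep them cold and include a solvent blank. Leave out acid, especially TFA, and avoid Parafilm and detergent-washed glassware, which add background ions.
4. Give each molecular formula and the calculated monoisotopic m/z for [M+H]+, [M+Na]+ and [M-H]-. Add 1.0073, add 22.9892 or subtract 1.0073 from the neutral mass, respectively.
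5. Request direct infusion or flow injection in methanol over m/z 100 to 1000. Mark the three protected compounds as acid and heat labile, and ask for a low cone voltage (roughly 10 to 20 V, or equivalent), minimal collision energy and a reduced source temperature.

If the sodium adduct is weak, the operator can add a trace of sodium formate. Negative electrospray is the best fallback and is worth authorising on the same form, since sulfamides with an NH usually deprotonate well with little fragmentation. Avoid EI and APCI, which are likely to strip the protecting groups.

When the results arrive, check that each intact ion is within 5 ppm, or your journal's limit. Report the ionisation method, analyser, ion formula, and calculated and found values, remembering to include the sodium in the formula.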